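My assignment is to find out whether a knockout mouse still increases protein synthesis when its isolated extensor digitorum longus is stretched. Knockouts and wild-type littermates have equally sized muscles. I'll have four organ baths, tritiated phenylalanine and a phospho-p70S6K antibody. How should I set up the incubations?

Unequal oxygen penetration is the obvious worry, but the muscles match in size. What remains is that I'm choosing everything the tissue will live on while it manufactures something. If any necessary supply runs low, output stalls and looks like incapacity. Gut bacteria kept in diluted fecal fluid show almost no DNA labeling until rich broth is added, probably because the fluid can't sustain replication.

A lean bath could likewise flatten both genotypes, hiding any real defect. Specifically, Krebs-Henseleit buffer, even with glucose and 1× MEM amino acids, lets stretch activate mTOR without a detectable gain in synthesis, probably for want of some nutrient. My antibody wouldn't warn me.

So I'll use high-glucose DMEM, renewed half-hourly: 30 minutes' preincubation, then 90 minutes of intermittent 15% stretch, labeling for the last 30. Before using any knockouts, I'll confirm that wild-type muscles incorporate more when stretched.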